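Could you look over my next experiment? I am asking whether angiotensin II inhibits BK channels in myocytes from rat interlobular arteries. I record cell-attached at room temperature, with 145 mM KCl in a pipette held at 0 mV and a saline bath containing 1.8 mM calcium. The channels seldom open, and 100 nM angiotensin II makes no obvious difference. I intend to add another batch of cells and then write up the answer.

More cells treated that way could repeat a false negative. You have almost no activity to lose, and the peptide's calcium signal favors opening just as its inhibitory pathway favors closing. Keep your solutions and change the sequence.

1. Record baseline, then add 1 µM ionomycin to hold calcium high. Look for a stable plateau, roughly ten times resting activity.
2. Add angiotensin II with ionomycin maintained. Record several minutes per condition, or longer if successive stretches disagree.
3. Compute NPo = Σ(j × t_j)/T, where t_j is time with j channels open and T is total time. Inhibition equals 1 − NPo(combined)/NPo(plateau).
4. Image calcium to exclude a further rise, run vehicle controls for rundown, and check opening amplitudes for voltage shifts.
5. Pretreat separate cells with 1 µM losartan, which should largely prevent inhibition. Use their own losartan-plus-ionomycin plateau as the reference.

Leave calcium in the bath. Ionomycin needs it to sustain the plateau, and the pathway involves calcium-dependent phospholipase A2, which removal could disable. Describe any effect as inhibition at elevated calcium, with its physiological magnitude unresolved.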